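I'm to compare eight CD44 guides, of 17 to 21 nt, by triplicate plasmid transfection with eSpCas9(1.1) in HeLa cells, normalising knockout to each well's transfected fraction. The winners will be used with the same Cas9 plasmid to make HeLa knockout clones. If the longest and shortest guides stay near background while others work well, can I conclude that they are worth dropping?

Uneven delivery is the obvious worry, but the normalisation covers it. I would, however, be rejecting candidates for lacking one downstream response, which is unsafe when that response needs more than the real job does. Plaque tests, for example, miss phages that reproduce without spreading visibly through agar.

If these guides were destined for D10A nickase pairs, I would have that problem. Weak nuclease guides can pair well, possibly because RuvC cutting is no longer required, so pairs must be screened directly.

But my clones will be made with the very nuclease I'm screening with, in the same cells. Everything the test demands, the job demands too. I'll drop those two if they fail, and clone with the best performers.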